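A geneticist would naturally assume that two efficient DNA-nicking guides beat one efficient and one middling guide. Yet when the aim is to expand a row of repeated genes in yeast, the unequal pair can win. Possibly, breaking both ends at once defeats the repair that adds copies.

Someone growing miniature lung tissue might likewise pick the medium that pushes maturation hardest. The markers look excellent, but for reasons still unknown the tissue can become compact and hard to separate into living cells. What these cases have in common is a pattern: usable yield can turn down while the pressure is still going up.

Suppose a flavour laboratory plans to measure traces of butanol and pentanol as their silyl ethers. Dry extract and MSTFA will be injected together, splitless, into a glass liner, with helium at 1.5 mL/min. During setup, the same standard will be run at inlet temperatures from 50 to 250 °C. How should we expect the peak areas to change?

Temperature stands in for guide strength or maturation pressure, and silyl ether for gene copies or live cells. We should therefore suspect a hump. Warming helps at first, but MSTFA boils near 130 °C and probably escapes a hotter liner before reacting fully. Assuming that hottest is best could throw away signal.

With chloropropanols, the top of the hump can lie near 100 °C, and even that gives less than half the attainable response. Laboratories don't all agree, and these alcohols may behave differently, so check. Space the settings closely around 100 °C, inject four times at each, and divide raw areas by that of an equal amount silylated in a sealed vial for an hour at 70 °C. Work wherever the weaker analyte gives its best reproducible yield.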